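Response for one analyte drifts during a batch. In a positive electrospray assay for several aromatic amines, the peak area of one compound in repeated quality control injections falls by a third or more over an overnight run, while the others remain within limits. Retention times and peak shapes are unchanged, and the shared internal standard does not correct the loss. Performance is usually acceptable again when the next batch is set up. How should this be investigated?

The likeliest cause is that this amine is degrading in the autosampler, probably by oxidation, and that fresh vials restore performance. Next is a compound-specific change in ionisation, from either accumulating matrix or the condition of the emitter. A shared internal standard would not reliably correct any of these.

The quickest test comes at the end of a run, before anything is flushed or restarted. Alternate injections of the overnight QC, a freshly prepared matrix QC and a fresh solvent standard, and compare each with its starting response. If only the old QC is low, the loss is in the vial. If both QCs are low, suspect matrix suppression. If all three are low, look at the source or material bleeding from the column.

For loss in the vial, cool the tray to 4 °C and use amber vials, with a separate one for each injection. Try about 0.1% ascorbic acid, checking that it elutes clear of the analytes. If that fails, test for adsorption with polypropylene vials or a slightly stronger diluent. Avoid acetone and aldehyde-contaminated solvents, which react with primary amines.

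For suppression, infuse the amine after the column while injecting blank extract, both early and late in a batch. A growing dip at its retention time calls for a longer organic wash, better cleanup or a shift in retention. Divert the solvent front and wash to waste.

If the source is implicated, remember that easily oxidised amines can react at the emitter, to an extent that changes as its surface fouls. Look in full scan for ions one or two mass units below the protonated molecule at the same retention time. Clean or replace the emitter and use the lowest stable spray voltage.

The best fallback is a labelled analogue of this compound, preferably carbon-13, added at preparation. Until a fix survives a full overnight run, use shorter batches with bracketing calibrators, and repeat samples associated with failed QCs.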